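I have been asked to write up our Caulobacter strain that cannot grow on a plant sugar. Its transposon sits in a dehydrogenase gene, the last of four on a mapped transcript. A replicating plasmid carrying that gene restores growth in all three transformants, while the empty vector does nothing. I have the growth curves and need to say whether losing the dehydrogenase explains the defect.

A hasty conclusion can credit the supplied gene with its neighbours' work. That happens when an insertion silences downstream genes and the plasmid restores their expression, apparently by recombining with the chromosome, potentially in every clone. With such a mutant, I would first check downstream expression and locus structure in the rescued strains.

But my gene ends its transcript, so there are no later operon genes to silence or restore. The ordinary comparison with empty vector is enough. I will plot the curves and report that losing the dehydrogenase explains the defect.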